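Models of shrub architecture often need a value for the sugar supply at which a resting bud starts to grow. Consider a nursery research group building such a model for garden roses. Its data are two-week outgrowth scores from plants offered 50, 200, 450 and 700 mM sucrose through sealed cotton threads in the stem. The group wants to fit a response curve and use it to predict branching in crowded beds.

Remeasure the two highest doses by rachis feeding before fitting anything. From about 300 mM upward, sucrose may crystallize on a wick, and sealing does not reliably prevent it. The reservoir concentration then overstates the supply by an unknown amount. A model would treat any resulting plateau as biology, while discarding the high doses would leave that range untested.

The rachis is the central stalk of a compound leaf. At the bud's node, cut the leaf back to its lowest two leaflets and plunge the fresh tip straight into a supported 1.5 mL tube of solution. Top it up so that the tip stays under liquid. A week later, shorten the stalk by 0.5 cm and return it immediately, exposing a new absorbing surface. Second-week uptake is poorly documented, so follow tube weights against an evaporation blank and recut early if it stalls.

Analyze wick and rachis data separately, each against mannitol given by the same route at matching osmolarity, because the injuries differ. Confirm that buds can respond using wick-fed benzylaminopurine at 50–500 µM. In dim light even well-delivered sucrose may release no buds, so apply the estimates only at the light level tested.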